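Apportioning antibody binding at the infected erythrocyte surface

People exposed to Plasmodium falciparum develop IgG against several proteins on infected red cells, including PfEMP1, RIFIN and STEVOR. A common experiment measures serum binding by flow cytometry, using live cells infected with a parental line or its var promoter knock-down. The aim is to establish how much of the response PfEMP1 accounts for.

The untreated knock-down is a misleading baseline, since roughly half its signal may come from residual PfEMP1. Use a matched SBP1 knockout, or digest knock-down cells with 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibit and wash before staining. Dose determines selectivity: this concentration removes most PfEMP1 variants but reportedly preserves RIFINs, which are cleaved at 1 mg/mL. With background-corrected parental signal P and new baseline T, the PfEMP1 share is **(P − T)/P**. Because supporting evidence is limited, confirm a dose plateau and check RIFIN survival by immunoblot.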